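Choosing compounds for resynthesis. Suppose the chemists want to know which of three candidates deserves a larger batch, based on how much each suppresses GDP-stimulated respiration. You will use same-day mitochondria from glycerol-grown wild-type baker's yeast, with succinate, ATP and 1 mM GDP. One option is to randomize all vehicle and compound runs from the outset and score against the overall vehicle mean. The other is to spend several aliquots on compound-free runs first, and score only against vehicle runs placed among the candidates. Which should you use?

Scoring against the overall mean could send the chemists off to make an inactive compound. GDP roughly doubles respiration in a fresh preparation's first trace, but adds only about a quarter thereafter. If that first trace is one of three controls, they average about 50% stimulation, and an inert candidate at 25% scores as 50% inhibition. If a candidate goes first instead, real inhibition can be hidden. Randomizing merely chooses who gets the large response, so take the second option.

1. Begin with an untreated GDP trace in a clean, inhibitor-free chamber, and report it outside the scoring. This matters most, because the first response is both large and variable.
2. Record the time since isolation for every trace, so that responses can be read against stock age as well as order. Do not assume a rest on ice replaces step 1, since later runs involve used apparatus as well as older stock.
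3. Repeat GDP traces with vehicle about 20 minutes apart until two consecutive responses agree. A continuing fall means you have no plateau yet, and any candidate tested then would get credit for the decline.
4. Interleave candidates with vehicle, so that each has controls close in time. The smaller response can hold for hours, which leaves room for repeats.
5. End with vehicle to confirm that the plateau held. If it has slipped, score only the runs bracketed by agreeing controls and repeat the others.
6. Calculate stimulation as the rate after GDP divided by the rate before GDP, minus one. Average the stable traces for each condition as technical replicates, since they share a preparation.
7. Calculate percent inhibition as 100 × (1 − candidate stimulation / plateau vehicle stimulation). This compares like with like, so use these scores to choose the compound for resynthesis.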